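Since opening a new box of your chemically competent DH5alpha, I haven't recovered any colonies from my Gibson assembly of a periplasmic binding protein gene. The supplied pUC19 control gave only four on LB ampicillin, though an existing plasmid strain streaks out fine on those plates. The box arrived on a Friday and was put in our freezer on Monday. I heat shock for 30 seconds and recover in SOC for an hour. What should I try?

The cells have most likely lost competence by warming over the weekend. The pUC19 control should give hundreds of colonies or more, and your plates and protocol sound fine. Refreezing will not restore them.

- Request a replacement, quoting the lot number, delivery dates and control result, and store it at -80°C on arrival.
- Meanwhile, borrow or prepare cells, ideally giving at least 10^8 colonies per µg.
- Keep the Gibson reaction at -20°C, then transform 2 µL into 50 µL of good cells alongside pUC19.

If the control recovers but the assembly still gives nothing, check the fragments and overlaps, and try 30°C in case the binding protein is toxic.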